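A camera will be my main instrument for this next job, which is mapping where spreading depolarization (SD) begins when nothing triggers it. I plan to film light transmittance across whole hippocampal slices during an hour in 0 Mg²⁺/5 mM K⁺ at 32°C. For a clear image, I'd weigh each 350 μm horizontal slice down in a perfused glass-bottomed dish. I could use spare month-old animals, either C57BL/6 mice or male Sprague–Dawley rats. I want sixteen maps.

Filming the tissue doesn't change what it takes to get SD. These are still submerged slices, so the species and the route of the solution will largely set my yield.

I can't treat the spare animals as interchangeable. Rat slices would give me next to no SD even with perfusion on both sides, although most would have seizure-like events. The mice are the ones to take.

My dish is the other weak point. Pressing a slice against glass leaves flow on top only, and then just a fifth or so of mouse slices have SD within an hour. Sixteen maps would take around eighty slices. With flow above and below, about four fifths have it, so around twenty should do. That saving is worth having a support mesh in the picture.

I'll take baseline frames, film all sixty minutes because I can't predict the onset, and express each frame as a change from baseline. A DC electrode in CA3 will confirm that each optical wave comes with a slowly recovering negative shift.

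I'm claiming the mice and replacing the dish with a dual-flow chamber running at 5–7 mL/min.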